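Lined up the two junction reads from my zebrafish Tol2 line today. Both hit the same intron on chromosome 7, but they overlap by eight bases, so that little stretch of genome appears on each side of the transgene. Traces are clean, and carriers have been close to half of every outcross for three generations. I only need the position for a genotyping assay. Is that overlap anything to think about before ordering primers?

No, that overlap is exactly what you should see. Tol2 duplicates eight bases of its target site when it integrates, leaving one copy on each side. It's good evidence that your two reads are the ends of one clean insertion, and three generations of roughly 50% carriers fit a single locus. Go ahead and order.

I'd set up a three-primer assay, which distinguishes wild types, heterozygotes and homozygotes in one tube:

1. Build the insertion allele in your sequence editor with the eight bases on both sides of the transgene, so the predicted sizes are right. Record the coordinate with the genome assembly version.

2. Place a forward and a reverse primer in the flanking intron, about 300 to 500 bases apart. Zebrafish introns are rich in repeats and polymorphisms, so check uniqueness with Primer-BLAST and use your own traces where they cover the primer sites.

3. Add an outward-facing primer near one transgene end. Aim for a junction product that differs from the wild-type band by at least 100 bases, with all three melting temperatures near 60 °C.

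4. Start with 30 to 35 cycles and a 30-second extension, and run the products on a 2% gel. The flanking pair won't normally amplify across the whole transgene under those conditions, so wild types give only the flanking band, homozygotes only the junction band, and heterozygotes both.

Try it first on a known carrier, a wild-type sibling and a water control. If one band dominates in the carrier, reduce the primer specific to that band or run two separate reactions. When you first incross, confirm a few apparent homozygotes by outcrossing, since a polymorphism under a primer can hide the wild-type allele.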